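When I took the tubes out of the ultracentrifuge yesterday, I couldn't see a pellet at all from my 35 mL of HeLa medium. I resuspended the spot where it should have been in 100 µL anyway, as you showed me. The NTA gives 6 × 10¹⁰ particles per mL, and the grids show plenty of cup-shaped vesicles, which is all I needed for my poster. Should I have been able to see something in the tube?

No, an invisible pellet is entirely normal from 35 mL of HeLa medium. You recovered about 6 × 10⁹ particles in your 100 µL, and at 100 to 150 nm across, they add up to only about 3 to 10 nanoliters. Spread over a patch of tube wall, that makes a transparent film. An obvious pellet at this scale often owes a lot to serum protein or debris.

Your NTA count and grids show that you resuspended the right spot, so go ahead with the poster. Show a wide field and a close-up with scale bars beside the size distribution, and give the starting and final volumes with the concentration. If anyone asks, the cup shape comes from vesicles collapsing as they dry on the grid.

A few habits make working blind easier next time:

1. Mark the outward-facing side of each tube before spinning. The pellet will be low on that wall in a fixed-angle rotor, or at the center of the bottom in a swinging bucket.
2. Remove the supernatant as soon as the rotor stops, since pellets loosen on standing.
3. Leave the buffer on the spot for 10 to 20 minutes on ice, then pipette gently without making bubbles.

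Freeze any leftovers at -80°C in small aliquots in low-binding tubes, in case you want a marker blot later.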